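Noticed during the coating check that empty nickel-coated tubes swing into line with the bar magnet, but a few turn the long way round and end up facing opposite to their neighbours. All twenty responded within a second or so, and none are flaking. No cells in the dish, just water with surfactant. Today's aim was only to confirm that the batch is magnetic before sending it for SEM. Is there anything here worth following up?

Nothing here needs following up. All twenty responded promptly and the coating is staying on, so the batch has passed and can go for SEM.

The likely explanation is that nickel retains some magnetisation, making each tube a small compass needle. One whose north end starts out pointing the wrong way turns through more than 90°, even though a shorter turn would line up its long axis. Which physical end is north can differ between tubes, so a few look backwards while being magnetically aligned just like their neighbours.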